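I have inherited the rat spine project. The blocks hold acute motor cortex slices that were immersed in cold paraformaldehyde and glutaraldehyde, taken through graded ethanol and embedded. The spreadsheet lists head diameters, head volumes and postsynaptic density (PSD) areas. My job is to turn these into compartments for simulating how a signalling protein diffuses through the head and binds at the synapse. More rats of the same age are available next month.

Before building anything, I need to account for processing. Immersion fixation followed by ordinary dehydration can cost a head nearly half its volume while leaving its PSD the same size, perhaps because the protein scaffold resists shrinkage. Raw numbers would give my protein too little room. Enlarging the whole spine would fix that but make its binding surface about 50% too large. A whole-slice factor could miss both, so I need separate factors.

1. I will split tissue from each new rat between the old protocol and high-pressure freezing with freeze-substitution. Freezing must follow within minutes of dissection, and layer, resin and section orientation must match.
2. I will sample about 300 random head profiles per condition, requiring a PSD, an apposed bouton full of vesicles and no mitochondria. For each, I will record head area and PSD length along its curve.
3. I will multiply the fixed areas by trial values of k and keep the one that minimizes χ² against the frozen histogram. Assuming equal shrinkage in all directions, S = √k.
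4. I will multiply head diameters by S, membrane areas by S² and volumes by S³. PSD lengths get their own comparison.
5. I will check that the rescaled and frozen distributions overlap from end to end, since otherwise one head factor is inadequate, and that the rats agree.

Meanwhile, I will use ×1.22 for diameter, ×1.49 for membrane area, ×1.81 for volume and ×1 for PSDs. A 0.050 µm³ head becomes about 0.09 µm³. Necks do not get the head factor, because they may be thinner in frozen tissue.

These placeholders rest on limited mouse evidence, and other laboratories' results are mixed, so my rat calibration takes priority. Even frozen slices may be swollen from cutting. I will simulate both raw and corrected geometries and flag any conclusion that changes.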